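Dear colleague,

A hasty reader, seeing estimated CD4 T cells fall across tumours as CD8 cells rise, might announce that one excludes the other. But the software is dividing shared RNA signal between similar profiles, and a few extreme genes can tip the division. Wherever a fixed total is divided, an incidental advantage for one party becomes an apparent failing in another. That brings me to your plan.

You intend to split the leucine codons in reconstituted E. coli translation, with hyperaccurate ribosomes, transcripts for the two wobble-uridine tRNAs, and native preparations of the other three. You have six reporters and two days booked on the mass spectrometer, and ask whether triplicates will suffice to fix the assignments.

Your codons are also divided among similar claimants, though by chemistry instead of arithmetic. Modifications probably tip this division toward the natives, which can invade the transcripts' codons. Your ribosomes screen out G:A at the third position, yet pass C:A. Any number of replicates would reproduce that bias, and you might write off usable A-ending codons.

The analyst removes the genes that tip the balance. You can remove the natives' advantage by transcribing those three as well, since an evenly matched set splits more cleanly. Keep the ribosomes. Give each tRNA a different leucine isotopologue, and spend your first day confirming equal charged amounts. Spend the second on triplicates of all six reporters, translated at 5 µM per tRNA, adding repeats only where no reader clearly dominates.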